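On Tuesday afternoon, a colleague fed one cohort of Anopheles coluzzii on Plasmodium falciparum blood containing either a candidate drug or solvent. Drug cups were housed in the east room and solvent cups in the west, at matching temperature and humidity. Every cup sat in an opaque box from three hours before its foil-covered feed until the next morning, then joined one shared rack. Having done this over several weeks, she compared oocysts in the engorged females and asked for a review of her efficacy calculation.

Oocyst counts arise from the blood meal and the conditions surrounding it. When one group spends the hours around feeding in darkness and another is lit, expect higher prevalence and intensity in the dark group, despite simultaneous feeding and similar meals. Two rooms might raise that worry, but all her cups were boxed and covered on the same schedule, so room lighting never distinguished them. Her usual calculation stands. She should report 100 × (1 − treated/control) for both prevalence and mean count, alongside the control values, with no adjustment for light.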